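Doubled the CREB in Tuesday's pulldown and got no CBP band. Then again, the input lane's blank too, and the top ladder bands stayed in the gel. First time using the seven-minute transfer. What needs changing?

Change the transfer first. CBP runs at roughly 265 to 300 kDa, so if the top ladder bands stayed in the gel, it almost certainly did too. With the input also blank, this blot can't tell you whether doubling CREB mattered.

- Go back to your previous transfer if it worked. Otherwise, use a wet tank overnight at 30 V and 4°C, in Tris-glycine with 10% methanol and 0.02 to 0.05% SDS, onto 0.45 µm PVDF.
- Run a 3 to 8% Tris-acetate or 6% Tris-glycine gel, since large proteins leave these more easily.
- If you must use the rapid system, choose its high molecular weight program or extend to about ten minutes.

Test with extract alone before spending more pulldown sample, and Coomassie stain the gel afterward to see what remains. Tuesday's membrane is still worth probing for CREB, which should have transferred.

If the large proteins now transfer but the input stays blank, try fresh extract and check the antibody. If the input returns but the pulldown is empty, compare both CREB doses side by side, washing off unbound CREB before adding extract, and confirm Ser133 phosphorylation, which CBP binding depends on.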